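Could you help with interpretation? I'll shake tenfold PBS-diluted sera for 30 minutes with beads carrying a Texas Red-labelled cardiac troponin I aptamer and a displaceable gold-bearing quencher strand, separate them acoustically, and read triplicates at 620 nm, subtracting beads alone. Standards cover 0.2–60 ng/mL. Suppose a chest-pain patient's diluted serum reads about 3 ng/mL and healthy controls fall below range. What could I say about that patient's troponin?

Let's follow the signal first. Troponin binds the aptamer and displaces the gold-bearing strand, so Texas Red on the beads brightens. A reading of 3 ng/mL sits comfortably within our standards, and undoing the tenfold dilution gives 30 ng/mL, provided the standards are labelled with their concentrations as assayed.

Could another protein release the quencher? At concentrations similar to troponin's, roughly 0.1 nM in the tube, it would need very tight binding to this particular aptamer or its partner strand, which is unlikely for an unrelated protein. Our healthy sera also contain albumin at roughly a million times that mass concentration, along with immunoglobulins and nucleases, yet they read below range. They cannot exclude something peculiar to this patient, but such an interferent would have to supply nearly all the signal to overturn a finding of raised troponin, and we have no reason to expect that.

We should also ask whether serum reads differently from the standards, since subtracting beads alone does not correct for matrix. Dilution and acoustic separation reduce soluble background, and the healthy sera show that little is being added. Recovery could still differ, particularly because circulating troponin I is largely complexed, but even a twofold or threefold error would leave a large elevation.

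So we can say that the patient's serum troponin I is about 30 ng/mL by this assay, roughly a thousand times typical clinical upper limits of a few hundredths of a ng/mL. That indicates substantial myocardial injury and fits infarction, although diagnosis requires urgent clinical assessment, an ECG and serial results from a validated assay. For the controls, we can say only that they are below about 2 ng/mL in undiluted serum, so a below-range result could not rule out infarction.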